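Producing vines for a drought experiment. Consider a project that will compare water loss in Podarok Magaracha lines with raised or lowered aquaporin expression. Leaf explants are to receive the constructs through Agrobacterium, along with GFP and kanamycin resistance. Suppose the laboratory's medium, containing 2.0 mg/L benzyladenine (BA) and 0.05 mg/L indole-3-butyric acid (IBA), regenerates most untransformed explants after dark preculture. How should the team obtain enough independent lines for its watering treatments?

The evidence for this medium comes entirely from tissue that has met neither Agrobacterium nor kanamycin. Once inoculated and placed under selection, Podarok Magaracha leaves on these hormones form GFP-positive callus but no transgenic plants, leaving nothing to subject to drought. A higher IBA dose does not help. The auxin should be replaced with indole-3-acetic acid (IAA).

Prepare modified Murashige and Skoog medium with 2.5 mg/L BA and 0.4 mg/L IAA, and maintain these hormones from preculture until shoots form. Inoculate hundreds of explants for each construct. Following co-cultivation, include 50 mg/L kanamycin and 150 mg/L timentin. Elongate fluorescent shoots in darkness while they are still attached to the explant, then root them. Tally confirmed plants apart from fluorescent shoots.

Any refinement of doses should also use inoculated explants under selection. The useful auxin range appears narrow, so cross 0.1–0.5 mg/L auxin, in steps of 0.1, with 1.5–3.0 mg/L BA, in steps of 0.5.

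Will this ensure enough lines? The team can rely on IAA being the better choice for this cultivar's leaves under kanamycin, but the yield is low. At most a few percent of explants give a fluorescent shoot, and most such shoots fail to elongate. In a second cultivar that stalled as marker-positive callus, the substitution would only be worth trying. There, one would divide an inoculated batch between the usual medium and the same medium with 0.4 mg/L IAA as its auxin, hold selection and lighting constant, and compare independent marker-positive shoots per explant. Several hundred explants per medium is a starting size, since few or no shoots on both would settle nothing.

For the aquaporin project, begin directly on IAA and schedule the watering treatments once confirmed plants are in hand.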